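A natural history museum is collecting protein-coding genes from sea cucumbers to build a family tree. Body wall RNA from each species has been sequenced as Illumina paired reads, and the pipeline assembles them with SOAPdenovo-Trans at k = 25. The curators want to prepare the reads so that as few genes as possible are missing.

Each sequencing error creates up to k false k-mers, while trimming sacrifices true ones. The best trade therefore depends on the assembler's tolerance. Trinity and Trans-ABySS benefit slightly from light trimming, whereas SOAPdenovo-Trans at k = 25 can lose half its BUSCO genes, probably through those false branches. Hence apply Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if almost a quarter of reads vanish. On these reads, k = 21 or multiple k-mers may match or beat Trinity. Evidence is limited, so compare BUSCO scores on one species first.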